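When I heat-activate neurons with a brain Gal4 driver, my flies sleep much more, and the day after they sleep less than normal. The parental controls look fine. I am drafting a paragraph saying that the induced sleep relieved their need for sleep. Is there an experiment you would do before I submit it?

Yes, repeat it with tsh-Gal80, which blocks Gal4 in the ventral nerve cord. Your driver may induce sleep through the brain yet cause the later decrease through cord cells, and parental controls cannot show that. Confirm by imaging that cord expression disappears and brain expression remains. Run flies with and without Gal80 together, correct for baseline and controls, and test Gal80's effect on each phase separately. If equally strong induction leaves no decrease, do not claim homeostasis. The precedent is slim, so your own comparison must decide.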